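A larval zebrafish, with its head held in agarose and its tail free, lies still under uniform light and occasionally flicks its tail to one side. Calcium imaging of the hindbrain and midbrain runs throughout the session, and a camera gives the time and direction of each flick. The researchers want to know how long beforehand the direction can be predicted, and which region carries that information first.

Begin with how a flick could arise. Let activity wander between a left boundary and a right boundary, producing a flick only if it touches one while a rare, independent gate is open. Most visits produce nothing, so present position says almost nothing about the next flick.

Yet every flick starts at a boundary, and slow activity must have been nearby shortly before. Ideal flick-aligned accuracy is thus 100% at the flick, about 73% one relaxation time earlier and about 53% three earlier. A slower region will seem to decide sooner. Cross-validation and label permutation both endorse this ramp, because the selected epochs really differ.

Since selecting by the flick creates the problem, the main analysis must sample independently of it.

1. Cut past-only windows at regular times through all waiting periods, including uneventful stretches.
2. Label each with the next direction. For several horizons, also label it left, right or nothing. Keep natural class frequencies when testing, and never regroup by time remaining, which restores the selection.
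3. Estimate the information between signal S and outcome R, I = H(R) − H(R|S), where H is entropy. Use the reduction in log loss on held-out blocks relative to a model without imaging. Score direction and timing separately.
4. Cluster each region's activity into states and estimate the transition matrix at step Δt. The relaxation time is τ = −Δt/ln|λ|, where λ is the eigenvalue of second-largest magnitude. Choose history length by held-out likelihood.
5. Simulate those dynamics, releasing flicks from direction-associated states through an independent random gate matched to the observed flick rate. If the aligned classifier reproduces your ramp there, its onset is no evidence of early commitment.

Claim only horizons that pass step 3, and compare τ before ranking regions. Waits comparable to τ may allow real forecasts. These steps need plenty of data and are supported only by simple models, so check that τ holds across state counts.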